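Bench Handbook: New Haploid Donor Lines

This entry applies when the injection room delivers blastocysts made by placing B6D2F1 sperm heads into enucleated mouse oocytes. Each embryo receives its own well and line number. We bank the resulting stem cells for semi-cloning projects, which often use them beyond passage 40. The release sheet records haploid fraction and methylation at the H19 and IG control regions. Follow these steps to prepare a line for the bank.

1. Always use feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Derivation without the inhibitors yields fewer lines.
2. Start zona-free embryos in supplemented DMEM with 15% fetal bovine serum, because outgrowths need it to survive passaging.
3. After one or two passages, change permanently to serum-free N2B27 with the same additions. Do this even when cultures look perfect, because remaining in serum slowly strips methylation from both regions and lowers birth rates.
4. Repeat bisulfite sequencing at late passage, since early results cannot show stability.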